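In mice with body-wide sympathetic loss, the rise in energy expenditure after CL-316,243 (CL) can be markedly blunted under pentobarbital even when brown fat respiration and UCP1 test normal. The standard anesthetized assay then wrongly suggests defective brown fat.

Much of this deficit depends on measuring under anesthesia, but the mechanism isn't established. The heart and lungs may fail to meet oxygen demand, or anesthesia may unmask a defect in insulin secretion. Whole-animal responses depend on delivery of drug, oxygen and fuel, so they cannot alone locate a defect after a body-wide manipulation.

Measure the mice awake, in individual metabolic cages at 33 °C. Allow 90 minutes of acclimation, inject saline, then give 1 mg/kg CL. Average the CL-induced energy expenditure over minutes 40–180, counted from the first (saline) injection. Use ANCOVA with genotype, sex and body weight, comparing genotypes within each sex. Awake testing can remove most of the gap, although males may retain a deficit, and it admits movement and handling noise. Inspect the time course too, since an early window would magnify a merely slow response.

Test the tissue before claiming an intrinsic defect. One workable recipe is to digest brown fat in 2 mg/mL type 1 collagenase and record oxygen consumption at baseline, then after successive additions of CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM). Run genotypes side by side and repeat with chambers swapped. Basal-normalized rates do not measure whole-depot capacity, so also measure depot mass and thermogenic proteins.

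To assess brown fat independently of cold recruitment, rear both groups at 30 °C from birth. This removes most tissue differences, although mutants can be lighter than controls. With room-temperature rearing, sympathetic loss really does impair brown fat recruitment.

The anesthesia effect is known in warm-reared Dbh-Cre Ntrk1 flox/flox mice, and its size shouldn't be assumed for adult-onset sympathetic loss or other anesthetics. With a similar model, include awake measurements by default. If a conclusion hangs on anesthetized data, test mutants and controls in both states, in balanced order with a washout, matching dosing, handling, temperature and early and late windows. A larger gap under anesthesia calls for awake testing, while one that depends only on the window suggests altered response speed.

Keep the anesthetized assay when the gap is the same in both states, or for adipocyte-restricted changes with normal autonomic function, cardiopulmonary function, insulin secretion and anesthetic sensitivity. With body-wide sympathetic loss, start with awake measurements, and call a deficit intrinsic to brown adipocytes only when isolated cells also respond poorly.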